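Anyone who builds biosensors would assume that a working sensor, given a mitochondrial address tag, will go to mitochondria. Yet one NADPH sensor, with a long linker between its halves, fails to accumulate there. Shorten the linker and it arrives. We don't know why.

People using Cas13, an enzyme steered to RNA by a short guide, meet a similar surprise. Guides made from the customary promoter stay mostly in the nucleus, so good ones can look poor against cytoplasmic targets. Make them in an exportable form and they work better. In both cases the part was manufactured, and the trouble lay in shipping. Now try this one.

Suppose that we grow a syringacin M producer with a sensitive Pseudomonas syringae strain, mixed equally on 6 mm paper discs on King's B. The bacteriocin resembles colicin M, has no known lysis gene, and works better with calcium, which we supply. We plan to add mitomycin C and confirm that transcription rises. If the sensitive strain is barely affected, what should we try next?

Notice that we would have checked manufacture alone. The producer's envelope stands where the nuclear envelope stood, and our protein is probably stuck behind it. You might try UV, but that gives no suppression either, and you'd end up abandoning a good bacteriocin.

Our first two problems were solved by rebuilding the cargo. This one, as it happens, yields to a change in conditions, because drying releases syringacin M, probably from dying producers. So let the mixture establish for 16 hours at 28°C. Dry the discs for 4 hours over saturated magnesium chloride, expecting about one producer in a hundred to survive. Put them, unrinsed, on fresh calcium plates to regrow. Then, 48 hours after spotting, compare sensitive counts with those from an identically dried mixture containing the bacteriocin deletion mutant.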